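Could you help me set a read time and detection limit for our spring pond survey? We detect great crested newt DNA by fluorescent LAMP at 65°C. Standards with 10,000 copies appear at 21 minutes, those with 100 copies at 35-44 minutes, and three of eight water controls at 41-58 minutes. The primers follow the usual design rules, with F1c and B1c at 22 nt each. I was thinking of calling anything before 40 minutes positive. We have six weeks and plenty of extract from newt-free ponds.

Your weak standards overlap your blanks, so any cutoff will lose newts or admit false positives. Try to widen that gap before validating. Inner primers with unconventionally short stems often help, probably because a stem folding within one strand holds better than its calculated Tm suggests.

1. Order four FIP/BIP pairs, cutting F1c and B1c back together from their 5′ ends to about 17, 15-16, 14 and 12 nt. Aim for stem-only nearest-neighbor Tm values near 57, 52, 47 and 40°C. Change nothing else, and inspect the full primers closely for dimers.

2. Incubate every pair for 90 minutes with replicate standards and water controls.

3. Grade each by its worst control. From best to worst, the grades are minimal signal, weak endpoint signal, amplification after 45 minutes and amplification earlier. Keep the quickest pair in the best grade, or move to another site if none is clean.

4. Now establish your read time and detection limit using about 20 negatives and replicate dilutions in pond extract. How trimming affects sensitivity is not established, so your old standards cannot supply either number.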